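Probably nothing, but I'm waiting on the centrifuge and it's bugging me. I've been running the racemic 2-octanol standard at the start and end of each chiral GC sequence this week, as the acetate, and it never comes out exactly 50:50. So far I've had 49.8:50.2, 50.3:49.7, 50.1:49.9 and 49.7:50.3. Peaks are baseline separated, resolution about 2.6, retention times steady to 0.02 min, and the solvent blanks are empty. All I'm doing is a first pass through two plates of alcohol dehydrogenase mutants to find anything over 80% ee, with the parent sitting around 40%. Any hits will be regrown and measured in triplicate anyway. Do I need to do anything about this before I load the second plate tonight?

No, go ahead and load the second plate. Your four readings average almost exactly 50:50 and fall on both sides of it, which is ordinary integration scatter. The worst corresponds to just 0.6% ee, and you're looking for the difference between 40% and 80%.

With that resolution, steady retention times and clean blanks, the method is behaving very well. Keep running the racemate at the start and end of each sequence as you have been, and your triplicates will take care of the precise values for any hits.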